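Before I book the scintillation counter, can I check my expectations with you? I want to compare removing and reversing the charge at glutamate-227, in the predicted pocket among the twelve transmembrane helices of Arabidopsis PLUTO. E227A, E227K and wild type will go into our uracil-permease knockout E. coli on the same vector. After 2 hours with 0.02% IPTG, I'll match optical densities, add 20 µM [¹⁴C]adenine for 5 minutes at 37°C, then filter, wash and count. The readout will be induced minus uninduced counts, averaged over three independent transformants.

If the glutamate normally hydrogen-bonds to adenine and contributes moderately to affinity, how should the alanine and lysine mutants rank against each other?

Let's start in the pocket. Alanine removes the hydrogen bond, so we expect weaker binding but continued transport. Lysine also loses that acceptor, and adds a longer, probably positive side chain where the protein accommodated a negative one. That should cost more.

Could membrane abundance reverse the order? We would need E227K to accumulate well enough over E227A to offset its poorer function. A buried lysine is more likely to impair insertion, widening the gap, although we would need a membrane blot before attributing that gap to binding alone.

The adenine also enters through E. coli's own purine permeases, which the knockout retains. Subtraction removes that uptake only approximately, because IPTG, at about 0.8 mM, burdens the cells with membrane protein production. That burden should be similar for two point mutants, so it mainly shifts our zero, which an induced empty vector would help check. Filtering and washing should treat both alike.

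We should therefore expect E227A above E227K, with alanine retaining partial activity and lysine near background. If 20 µM adenine is well above the wild-type Km, E227A could look close to wild type.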